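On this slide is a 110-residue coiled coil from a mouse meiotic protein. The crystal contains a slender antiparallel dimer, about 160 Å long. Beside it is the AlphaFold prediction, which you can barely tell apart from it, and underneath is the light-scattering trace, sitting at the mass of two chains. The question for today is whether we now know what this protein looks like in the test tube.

Say yes, and you could be making it twice too long. Each chain might bend back, giving four bundled helices of unchanged mass, while crystal and software both favour an energetically similar rod. Nobody knows how often that happens, so check by SEC-SAXS, which records X-ray scattering as protein leaves a sizing column. Does the distance distribution end near 160 Å or 80 Å? Then fit ln[qI(q)] = constant − q²Rc²/2, with qRc below 1.3. Is the cross-sectional radius, Rc, nearer 8–9 Å or 10–14 Å? Short and thick points to hairpins.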